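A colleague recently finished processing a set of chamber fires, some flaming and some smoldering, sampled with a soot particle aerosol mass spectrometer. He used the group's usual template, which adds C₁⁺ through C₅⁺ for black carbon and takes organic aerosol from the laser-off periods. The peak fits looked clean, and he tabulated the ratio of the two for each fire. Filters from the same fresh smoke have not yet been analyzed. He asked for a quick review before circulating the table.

The table needs recalculating, chiefly because the template includes C₅⁺. In smoldering smoke, the laser seems to convert organics into refractory carbon, which appears as clusters of five or more atoms. Together they can outweigh the smaller clusters roughly nine to one, and C₅⁺ is the biggest of them. His sum avoids part of that excess but keeps its largest piece. Clean fits offer no protection, since these are true carbon ions, and laser-off subtraction cannot remove something the laser makes.

He should first extend the high-resolution fit to C₂₅⁺, keeping C₅⁺ distinct from C₂H₄O₂⁺ at m/z 60. For all fires, he should then define black carbon as BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE). The signals are nitrate-equivalent masses and CE is collection efficiency. The relative ionization efficiency, RIE, must be rederived without C₅⁺. To exclude organic interference, C₁⁺ should be fixed from C₃⁺ at the ratio seen in the calibrant.

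A smaller correction concerns organic aerosol (OA), which should come from the same laser-on periods as BC. His laser-off values could add a further third or so to the ratio.

To see which fires are affected, he should graph Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against modified combustion efficiency. The warning sign is a fraction close to 0.9 with conspicuous C₅⁺, most likely at efficiencies around 0.8.

Finally, he should obtain thermal-optical elemental and organic carbon (EC and OC) for both kinds of fire, correcting OC for vapor with a quartz filter behind Teflon. The benchmark is EC/(1.8 × OC), with a measured OA/OC preferred to 1.8. The four-ion ratio should track it throughout, while a full-cluster ratio should do so only for flaming.

His write-up should say that charring is an inference and that the cutoff has limited support, covering BC/OA rather than absolute BC. The revised template should not be used unchecked on fullerene-rich samples.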